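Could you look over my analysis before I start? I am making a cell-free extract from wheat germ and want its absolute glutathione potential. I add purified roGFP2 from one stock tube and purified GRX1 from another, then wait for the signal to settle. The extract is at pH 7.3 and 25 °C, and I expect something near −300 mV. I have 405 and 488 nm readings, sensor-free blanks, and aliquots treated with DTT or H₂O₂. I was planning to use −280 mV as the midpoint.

Your plan is sound. The midpoint needs reconsidering when glutaredoxin is fused to the sensor, since an N-terminal attachment can change the protein and move its midpoint roughly 10 mV more negative. Your GRX1 comes from a separate tube and acts simply as a catalyst. It speeds equilibration with glutathione while the sensor remains ordinary free roGFP2, so go ahead with −280 mV.

1. Confirm that the sensor suits the sample. At pH 7.3 its effective midpoint is about −298 mV, comfortably within 30 mV of what you expect.
2. Subtract the blanks at both wavelengths and divide the 405 nm signal by the 488 nm signal to get R.
3. Take Rred from the DTT aliquot and Rox from the H₂O₂ aliquot. Divide the oxidized 488 nm intensity by the reduced one to get k. These values should come from the extract itself, with matched sensor concentrations and instrument settings.
4. Calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].
5. Convert with E = −280 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7). Your pH term lowers the result by 17.7 mV, so a reading of 40% oxidation would correspond to about −303 mV.
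6. Check that OxD lies between roughly 0.1 and 0.9. If it approaches either limit, repeat with a sensor of overlapping range and use that sensor's midpoint.
7. Give the midpoint and pH alongside your result.

Should you want to verify your protein batch, equilibrate it for 2–3 hours in degassed pH 7.0 buffers containing known proportions of reduced and oxidized DTT, whose standard potential is −323 mV. Measure fresh endpoints and k in that buffer, then fit the same equation with the midpoint left free. This is optional, because the usual value already describes the protein you are using.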